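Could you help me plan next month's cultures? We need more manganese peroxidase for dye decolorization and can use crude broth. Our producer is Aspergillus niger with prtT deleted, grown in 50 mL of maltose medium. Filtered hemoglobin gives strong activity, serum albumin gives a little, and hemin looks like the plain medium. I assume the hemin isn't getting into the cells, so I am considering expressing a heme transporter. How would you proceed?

What stands out is that albumin is your only heme-free protein. It is a weak substitute for hemoglobin, so the gap between them does not establish a need for heme. Soy protein or skim milk can close that gap even after prtT deletion. Your hemin may be doing nothing because the fungus already makes enough heme.

Spend the first week on a broader comparison. Make soy and milk stocks at 50 g/L and autoclave them for 15 minutes, which suits soy better than filtration. Continue filtering hemoglobin, as it loses much of its benefit when autoclaved. Test several doses centred on 5 g/L soy and 7.5 g/L milk, each paired with equally dosed hemoglobin. Include plain medium, hemin alone and hemin with protein. Give every flask 5 g/L casamino acids so that extra nutrition is a less likely explanation.

Grow at 25 °C and 200 rpm from an initial pH of 4.5. Sample on each of four days, because one endpoint can miss an early peak in the plain medium.

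Subtract assay blanks. For each day and dose, divide the gain from soy or milk over plain medium by hemoglobin's gain over plain medium. A ratio around one or higher means you can reach that yield without supplying heme.

In that case, shelve the transporter and use the remaining weeks to tune dose, temperature, pH and shaking. Direct any strain work toward secretion and remaining proteolysis. Protection from proteases is only a proposed explanation, so check whether protein or inhibitors preserve the enzyme in cell-free spent broth.

Laboratories disagree about hemin, and poor solubility, uptake or stock handling could hide a benefit. Check with a fresh solution, and return to heme supply if it helps with or without protein. Soy and milk make the medium undefined and purification harder, but your crude application should tolerate both.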